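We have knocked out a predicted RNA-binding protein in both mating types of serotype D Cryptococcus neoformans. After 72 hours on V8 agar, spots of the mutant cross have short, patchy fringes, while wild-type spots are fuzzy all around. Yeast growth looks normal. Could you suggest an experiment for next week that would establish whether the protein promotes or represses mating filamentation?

Repeat the crosses as dilute, thin spreads, and base your call on onset and interior filaments. A mutant freed from repression can be filamenting at about 8 hours and still look patchy by day three, so your current photographs leave the direction open.

1. Mix partners equally at matched counts. Pilot dilutions to find one where interior cells are separated and wild type still filaments.
2. Pipette onto one end of a slide filmed with V8 agar and tilt it. Spread each parent separately too, since derepressed cells may filament alone.
3. Incubate at 26°C with identical lighting, and prevent drying.
4. Photograph the interior at 100–200× at about 8–9, 18 and 44 hours. Move the first look earlier if wild type already has many filaments.
5. Calculate filaments per microcolony in fields of comparable density.

Earlier, more abundant filaments indicate that you removed a repressor, while later, scarcer ones support a promoting role. Seek the opposite effect from overexpression and agreement from early pheromone transcripts. Experience in other labs is mixed, so include ordinary spots to check whether the readouts really disagree for your gene.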